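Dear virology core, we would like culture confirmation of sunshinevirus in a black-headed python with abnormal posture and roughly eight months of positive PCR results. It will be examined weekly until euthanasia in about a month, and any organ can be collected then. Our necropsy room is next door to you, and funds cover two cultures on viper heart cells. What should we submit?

Dear colleague, decay in transit is the usual anxiety, but it hardly arises from next door. We would think more about the age of this infection. Clinical signs tell you where harm has built up, and after months that may differ from where an agent is still multiplying. Inflammation, for instance, can continue with little to provoke it.

The posture makes brain the natural submission, so the risk is that you pay for a negative report on an infected animal. In carpet pythons at this stage, brain is the most regularly damaged organ but is unproductive in culture, for reasons not yet tested. Virus comes from swabs, liver and kidney. We can only suspect the same of your species, and checking would take an additional brain culture, so freeze a piece and fix the rest.

Please collect a combined oral-cloacal swab into buffered saline at every examination, freeze a portion, and send any older ones too. We will select the highest load by qPCR, clarify it, filter it at 0.45 µm and use medium that suppresses bacteria and fungi. At necropsy, bring us liver and kidney to pool for the other culture.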